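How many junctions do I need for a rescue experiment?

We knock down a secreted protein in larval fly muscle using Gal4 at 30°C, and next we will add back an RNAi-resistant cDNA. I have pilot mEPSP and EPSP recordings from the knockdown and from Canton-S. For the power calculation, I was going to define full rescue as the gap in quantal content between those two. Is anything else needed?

Best answer: You need a different target. Rescued larvae still carry the driver, which at 30°C can cut quantal size by around a third and lift quantal content by around half. Your knockdown could resemble Canton-S in quantal content while sitting far below its true baseline.

That offset is thinly documented, so record the driver with a neutral hairpin alongside both genotypes. Use driver minus knockdown quantal content, divided by their pooled standard deviation, as your effect size. Before committing, confirm the phenotype and knockdown at 25°C, because heat can undermine compensation.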